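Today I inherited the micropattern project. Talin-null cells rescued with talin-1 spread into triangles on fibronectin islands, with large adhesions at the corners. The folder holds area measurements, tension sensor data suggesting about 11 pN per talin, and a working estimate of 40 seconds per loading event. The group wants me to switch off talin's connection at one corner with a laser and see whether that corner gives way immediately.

Eleven piconewtons for 40 seconds is a load that a noncovalent joint can carry. AsLOV2-Zdk2 lasts around 170 seconds at that force in the dark, so exp(−40/170) gives me about four links in five surviving. I could not assume that of another dimer.

That removes my reason for choosing covalent PhoCl or PhoCl2c. Pulling does not assure their quick release in talin, and a corner retreating under strong violet light might simply be injured.

So I'll divide talin after residue 447, put mCherry–AsLOV2 after the head, and put Zdk2–YPet before the rod. Rebinding between pulses is my main worry, which makes V416L the choice and rules out I427T. Triangles should form only when both chains are present.

I'll film with 514 and 561 nm and disable 488 nm to prevent accidental activation. One corner gets repeated 458 nm pulses, at first around 3 mW/cm² with four scan iterations. I'll believe the result if the rod leaves the head there, the unlit adhesions persist, and light-insensitive AsLOV2 cells ignore the same treatment.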